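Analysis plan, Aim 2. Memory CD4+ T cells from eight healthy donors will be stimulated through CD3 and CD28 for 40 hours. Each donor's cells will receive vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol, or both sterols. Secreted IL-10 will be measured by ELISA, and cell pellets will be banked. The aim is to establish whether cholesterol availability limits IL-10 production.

IL-10 recovery alone will not count as evidence of shortage, because adding cholesterol can lift the repression that 25-HC imposes. We will first quantify the SREBP-2 targets LDLR, HMGCS1, FDFT1 and DHCR7 in pellets from every arm. Expression will be calculated as 2^(−ΔCt), where ΔCt is target minus reference Ct, and divided by the donor's vehicle value.

Continued repression in the rescued arm will be read as probable bypass. Restored expression will be reported as cholesterol counteracting 25-HC, with no claim that cholesterol was limiting or that intermediates are dispensable.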